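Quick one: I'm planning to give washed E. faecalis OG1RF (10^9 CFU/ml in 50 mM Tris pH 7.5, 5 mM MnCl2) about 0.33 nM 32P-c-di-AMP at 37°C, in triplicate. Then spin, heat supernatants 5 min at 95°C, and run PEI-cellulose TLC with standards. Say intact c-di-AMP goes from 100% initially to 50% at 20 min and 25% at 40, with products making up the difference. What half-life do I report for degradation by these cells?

I see two successive halvings, each taking 20 minutes, which fits first-order loss, as expected at such a low substrate concentration.

Could manganese be doing the cleavage? Metal-promoted RNA hydrolysis relies on a 2′-hydroxyl beside a phosphodiester, and c-di-AMP has those. But uncatalysed by enzyme, cleavage at pH 7.5 and 37°C should be far too slow to remove half in 20 minutes. The 95°C step is harsher, yet every sample gets it, and the initial sample is fully intact. A buffer-only tube would document this, but I expect it to stay flat.

This sort of assay also assumes, as with a purified enzyme, that the label stays in solution. Whole cells could bind or import it and carry it into the pellet. Here the products make up the lost substrate, so provided that balance holds in absolute counts, I'm seeing conversion. Cells also keep working until they are separated, so I'd keep the spin short and consistent.

I'd report an apparent half-life of about 20 minutes (k ≈ 0.035 per minute) for extracellular c-di-AMP, specifying washed OG1RF at 10^9 CFU/ml, 0.33 nM substrate, 50 mM Tris pH 7.5, 5 mM MnCl2 and 37°C, since the value depends on cell density and conditions.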